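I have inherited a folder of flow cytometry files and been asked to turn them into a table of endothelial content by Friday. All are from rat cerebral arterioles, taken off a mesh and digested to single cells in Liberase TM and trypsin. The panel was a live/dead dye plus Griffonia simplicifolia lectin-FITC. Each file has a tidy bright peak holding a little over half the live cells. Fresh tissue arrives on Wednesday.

What catches my eye is that these are rat arteriole digests with no CD31 in the panel. The lectin's endothelial reputation fits mouse brain, but in this preparation it seems to pick out smooth muscle and leave endothelium dark. A peak of just over half is about what I would expect for muscle. These files cannot give me an endothelial count, and the dark peak won't do either, since it may include myeloid and other cells.

For now, my column heading will be "Lectin-positive cells, presumptive vascular smooth muscle (%)".

Support for that reading is slim and other labs' experience is mixed, so I need to see it myself. On Wednesday I'll add anti-CD31-PE and a separately colored anti-CD11b. If lectin and CD31 overlap heavily, I can't name the old peaks from lectin alone. If they separate, I'll express lectin-positive cells lacking both antibodies as a percentage of live singlets, then sort some to check Acta2 and Myh11 enrichment by quantitative RT-PCR. Friday's endothelial number will come from CD31.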